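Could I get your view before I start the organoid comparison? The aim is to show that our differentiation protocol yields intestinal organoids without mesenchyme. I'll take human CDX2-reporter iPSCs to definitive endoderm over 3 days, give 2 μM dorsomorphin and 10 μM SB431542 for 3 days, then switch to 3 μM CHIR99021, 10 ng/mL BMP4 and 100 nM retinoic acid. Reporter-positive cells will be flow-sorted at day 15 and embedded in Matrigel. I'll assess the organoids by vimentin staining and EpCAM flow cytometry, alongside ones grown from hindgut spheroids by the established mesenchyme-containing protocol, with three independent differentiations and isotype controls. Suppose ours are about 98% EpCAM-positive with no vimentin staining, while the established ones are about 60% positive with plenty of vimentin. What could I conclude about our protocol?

You could conclude that your protocol yields epithelial organoids with no detectable mesenchyme at the stage you assess them, provided all three differentiations agree. That is what you set out to show.

The step I pause over is the day 15 sort, since your cells are purified and the hindgut spheroids aren't. Your cultures might well contain mesenchymal cells that get discarded with the reporter-negative fraction. Would that change the conclusion? It would if you were claiming that dorsomorphin and SB431542 prevent mesenchyme from arising, or that the method works without sorting. But your claim concerns the organoids the protocol delivers, and sorting is one of its steps. Anyone following it gets the same product, whether the purity comes from the medium, the sorter or both. Comparing the two complete procedures is therefore the right experiment.

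As for the readouts, they support each other. EpCAM flow shows that nearly all the recovered cells are epithelial, while vimentin staining looks for mesenchyme directly, without depending on how well each cell type survives dissociation. The established organoids show that both assays reveal a non-epithelial compartment when there is one, so your negative staining is meaningful. The remaining 2% or so of EpCAM-negative events is about what I'd expect from damaged cells and gate placement, and with no vimentin signal there is little reason to call it mesenchyme. You are also measuring after growth in Matrigel, so any stromal cells that slipped through the sort have had a chance to expand and show themselves.

I'd run it as planned, and report that directed differentiation followed by CDX2 sorting reproducibly gives intestinal organoids that are about 98% EpCAM-positive and grow without detectable mesenchyme.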